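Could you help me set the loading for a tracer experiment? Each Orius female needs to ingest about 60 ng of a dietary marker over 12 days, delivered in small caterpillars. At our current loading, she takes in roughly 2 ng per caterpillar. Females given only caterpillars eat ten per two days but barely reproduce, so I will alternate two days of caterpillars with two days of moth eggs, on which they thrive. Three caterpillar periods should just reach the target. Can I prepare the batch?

Hold off, because your present loading may deliver only about 18 ng. The figure of ten comes from poorly nourished females. With moth eggs every other period, they can mostly wait for the better food to return.

1. Recalculate intake as baseline × suppression factor × number of periods. With a provisional factor of 0.3, that is 10 × 0.3 × 3 = 9 caterpillars.
2. Divide the target by that intake. You would need about 6.7 ng ingested per caterpillar, over three times your current amount.
3. Pilot that loading for several cycles, since the factor is not established across predators and foods. Run alternating and caterpillar-only groups, starting half the alternating females on each food.
4. Offer both groups the same surplus, say 15 caterpillars. Count survivors at every change, record predator deaths, and correct for losses in dishes without predators.
5. Inspect the carcasses, because partial feeding would lower the dose further. Then set the loading from measured intake.

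Rear for the 45 caterpillars offered to each alternating female, even though most will go uneaten.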